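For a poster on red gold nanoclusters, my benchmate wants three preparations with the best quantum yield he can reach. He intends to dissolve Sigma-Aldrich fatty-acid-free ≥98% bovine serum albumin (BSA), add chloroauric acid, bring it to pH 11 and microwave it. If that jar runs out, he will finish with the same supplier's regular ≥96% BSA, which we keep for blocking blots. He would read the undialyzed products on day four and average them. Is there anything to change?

The heating plan is fine, but both protein choices cost him light. Defatted BSA gives about a quarter more quantum yield in this synthesis when it receives six molar equivalents of palmitic acid, and he is leaving that gain unused. His fallback is also a poor substitute: among non-defatted products, ≥96% BSA yields roughly 30% less than ≥98%. An average across his two jars would describe neither material.

For someone who wants to use a powder as supplied, non-defatted ≥98% is the right purchase. Since he wants the maximum, he should proceed as follows.

1. Make the aqueous solutions in deoxygenated deionized water. Separately, dissolve palmitic acid in ethanol at 15 mg/mL.
2. For each preparation, take 1 mL of defatted ≥98% BSA at 40 mg/mL and add 62 µL of the palmitic acid stock. Adding it immediately after synthesis works just as well.
3. Add 1 mL of 10 mM chloroauric acid and stir vigorously for 90 seconds.
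4. Add 0.2 mL of 1 M sodium hydroxide and stir for 90 seconds more.
5. Heat in the microwave at 150 W for 10 seconds.
6. Let the vial stand for 20 minutes at room temperature, then move it to 4 °C.
7. On day four, dilute to 1 mg/mL protein, excite at 280 nm, and measure the 650 nm band against tryptophan, whose quantum yield is 0.12.

On the poster, he should present the mechanism as unsettled. Bound fatty acid might stiffen the clusters' surroundings or make them less polar, or the ethanol or palmitate might alter how many emitting clusters mature. The addition works in either case.

He should leave the blocking-grade jar for blots, secure at least 120 mg of the defatted ≥98% protein, and supplement all three preparations.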